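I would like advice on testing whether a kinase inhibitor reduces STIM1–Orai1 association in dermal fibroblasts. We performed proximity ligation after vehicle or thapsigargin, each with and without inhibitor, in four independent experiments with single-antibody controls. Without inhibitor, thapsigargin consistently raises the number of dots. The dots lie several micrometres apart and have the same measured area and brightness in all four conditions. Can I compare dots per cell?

Use dots per cell as your primary readout, as you propose. Counting can mislead when clustering makes spots larger without making them more numerous, and then area or intensity may carry the response. Your dots are well separated and keep their size and brightness, and your controls show that count captures store depletion. Labs get mixed results with this pair, so that check in your own cells was the one to make.

Outline the fibroblasts independently of the ligation signal and subtract background. Set one threshold for each experiment from the single-antibody controls, checking that it keeps the dots in resting cells. Count within each outline using Analyze Particles in Fiji, with a minimum size that excludes noise. Keep cells with no dots in the data as zeros.

For each experiment, calculate the thapsigargin-induced change in mean count with and without inhibitor. Compare those changes across the four experiments, treating the experiment as the replicate. A consistently smaller rise with inhibitor supports reduced STIM1–Orai1 proximity in response to depletion.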